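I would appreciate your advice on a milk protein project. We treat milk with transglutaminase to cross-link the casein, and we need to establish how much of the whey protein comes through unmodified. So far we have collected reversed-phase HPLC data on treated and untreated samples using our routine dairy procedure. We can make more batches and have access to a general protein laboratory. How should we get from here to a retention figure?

Base the figure on measurements independent of your HPLC separation. Simply comparing peak areas can overstate survival, because whey peaks in this material may enlarge while the monomers are being used up. Co-eluting cross-linked products are the likely explanation, although they have not been identified and the error has not been quantified. Changing the column or gradient offers no assurance.

First, make a matched set at 0, 1, 2 and 3 U/g protein. Give all four the same incubation and inactivation, and reserve unheated milk so that you can distinguish thermal damage from enzyme action.

Second, calculate treated area divided by heated zero-dose area for each whey peak. A result above one, outside your repeatability, reveals interference, as the enzyme makes no whey protein. A result close to one does not clear the sample, since added signal can replace lost signal.

Third, and most importantly, examine the set by non-reducing SDS-PAGE, using a 4–20% gradient and milk protein standards. Treat whey monomer bands that diminish with dose as evidence of modification even when HPLC disagrees. Calibrate the densitometry before quoting percentages, and do not equate a surviving band with native protein. Size-exclusion chromatography is a poor replacement because casein monomers overlap the whey proteins.

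Fourth, obtain an overall figure. Bring samples to pH 4.6 to precipitate casein and denatured whey protein, pass them through a 0.45 µm filter, and determine filtrate nitrogen by Dumas combustion. With both nitrogen values corrected for dilution, protein = (filtrate nitrogen − non-protein nitrogen) × 6.38. Retention is the treated concentration over the control concentration. This cannot resolve individual proteins, and acid-soluble cross-linked products would inflate it, so inspect the filtrate by electrophoresis as well.

Real losses vary with enzyme preparation and process, and yours may be negligible. Say so only if these independent results support it with enough precision. Meanwhile, your existing chromatograms remain useful for tracking casein conversion.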